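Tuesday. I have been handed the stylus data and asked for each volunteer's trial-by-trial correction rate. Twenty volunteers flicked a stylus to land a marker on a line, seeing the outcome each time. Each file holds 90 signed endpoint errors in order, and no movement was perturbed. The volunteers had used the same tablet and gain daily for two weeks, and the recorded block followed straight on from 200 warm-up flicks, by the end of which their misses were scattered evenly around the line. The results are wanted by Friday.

I will regress the change in error on the current error using all 90 trials from each volunteer. That is the conventional calculation, and it suits these files.

When would it mislead me? It goes wrong when a recording begins while someone is still discovering how hand movement maps onto the marker. The opening errors are then large and share a sign, so they dominate the slope and lower the rate. In that situation I would have to isolate each person's settled trials first.

These volunteers, though, had two weeks on the same gain and a long warm-up, and their errors were already centered when recording began. There was no break or change of settings afterward. The learning happened before my first row of data. Cutting trials would remove no bias and would tend to cost me precision.

My steps are these:

1. I will plot each series as routine quality control, looking for recording faults or drift.
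2. I will pair each error e[t] with the following change, e[t+1] − e[t], which gives 89 pairs per person.
3. I will fit e[t+1] − e[t] = b0 + b1·e[t], keeping the intercept and using bisquare weights so that an occasional slip of the stylus has little influence.
4. I will report −b1 with its 95% confidence interval and state that trials 1 to 90 were used.
5. I will shuffle each person's errors many times, recompute the pairs and the rate, and show that distribution beside the real value.

The last step is needed because the rate is approximately one minus the lag-one autocorrelation. Independent scatter gives about one even if nobody corrects anything. I will therefore call the number an index, since a literal fraction corrected would need an explicit noise model. Nothing else needs special handling, so I can run the full blocks today.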